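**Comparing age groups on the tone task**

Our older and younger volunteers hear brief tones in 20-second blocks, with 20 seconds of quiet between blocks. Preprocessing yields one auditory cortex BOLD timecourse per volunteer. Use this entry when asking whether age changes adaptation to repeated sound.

1. Convert to percent change from −4 to 0 s, confirming recovery, so that baselines are comparable.
2. Average 4–6 s (transient) and 12–20 s (sustained). Their difference alone is ambiguous, because each tone's undershoot drags down subsequent responses even without adaptation.
3. Average 26–30 s (offset) to gauge that undershoot.
4. Retest sustained responses in offset-matched age groups, since a remaining difference with similar transients supports altered adaptation.
5. Report matched and unmatched results together, because this approach is only lightly tested and matching can also hide real effects.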